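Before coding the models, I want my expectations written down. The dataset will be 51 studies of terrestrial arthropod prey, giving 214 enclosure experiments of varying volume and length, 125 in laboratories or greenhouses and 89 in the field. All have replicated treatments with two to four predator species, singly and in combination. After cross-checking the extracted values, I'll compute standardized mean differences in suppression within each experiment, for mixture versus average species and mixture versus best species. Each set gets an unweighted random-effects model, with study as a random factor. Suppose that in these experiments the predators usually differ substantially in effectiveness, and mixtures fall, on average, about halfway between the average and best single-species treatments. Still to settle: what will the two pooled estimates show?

Let's draw a line for prey suppression and mark three points: the average single species, the best single species, and the mixture halfway between. Because the predators differ substantially, the outer points are well separated. Mixture minus average is then positive, and mixture minus best is negative by about the same raw amount. Dividing by a standard deviation preserves each experiment's sign, although the two standardized magnitudes need not match. In particular, if our standard deviation for the average treatment includes differences among species, that contrast will shrink.

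We should ask whether the enclosures could change this picture. Small cages, short trials and indoor conditions can alter interference, intraguild predation and prey refuges. But both contrasts are calculated within experiments, and the halfway position already includes those influences. To reverse a pooled sign, experiments running against the pattern would need systematically much smaller standard deviations, and nothing here suggests that. Setup may explain heterogeneity and limit extrapolation to open fields, but it is unlikely to change the directions.

We also pick the best species from noisy means, which tends to overstate its performance and push the second contrast downward. That could create the whole gap if the species were nearly equivalent. With substantial differences among them, we will usually pick the true best, so the bias should be modest.

So we write down a positive pooled estimate for mixture versus average species and a negative one for mixture versus best species, with greater suppression coded as positive. We expect broadly comparable magnitudes if the denominators are similar, while the exact values and intervals must await the data. Mixtures will suppress prey more than the typical predator alone but less than the most effective one, a pattern that does not by itself establish complementarity.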